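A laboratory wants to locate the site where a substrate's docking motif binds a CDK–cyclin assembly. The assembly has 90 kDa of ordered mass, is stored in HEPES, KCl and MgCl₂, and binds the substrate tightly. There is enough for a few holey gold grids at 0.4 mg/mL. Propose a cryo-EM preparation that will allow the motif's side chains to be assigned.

Model answer. Tracing a thin strand requires resolution in every direction, from particles whose orientations the experimenter does not set. Such particles can settle overwhelmingly into one pose, probably by adhering to the surface of the water film, and their reconstruction becomes elongated along that view.

Kinase–cyclin assemblies of this size can be extreme examples. The motif could merge with the wall of its groove and be missed or fitted out of register. Tilting would repair the coverage only partly.

The laboratory should address orientation at freezing, by adding 200 µM of the lysine-rich 21-residue additive peptide on ice. Sparse evidence indicates that this permits maps near 2.3 Å without raising the protein above 0.4 mg/mL. At least 500 movies should be refined in 3D alongside a peptide-free control, and full collection reserved for grids with well-spread views and no streaking. Because the additive resembles the amino terminus of cyclin B1 and is in large excess, it might itself occupy a groove. Any strand found there must be tested against the side chains of both additive and substrate before it is assigned.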